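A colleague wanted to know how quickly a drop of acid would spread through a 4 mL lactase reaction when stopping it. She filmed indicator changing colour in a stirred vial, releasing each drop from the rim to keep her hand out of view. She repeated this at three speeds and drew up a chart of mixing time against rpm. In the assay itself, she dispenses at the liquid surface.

The chart may understate the assay's mixing time, because only the filmed drops had a fall. A few centimetres can cut that time by a factor of about five to eight, at least as much as the three to five expected from stirring twice as fast. Falling drops may penetrate into the circulation, although that explanation is unconfirmed. Under gentle stirring they may gain nothing, so she cannot simply rescale the chart.

She should test three clamped heights, including the surface and the rim, at each of her speeds, measuring upward from the liquid. With the vial backlit in a flat-sided water bath, she can neutralise acidified methyl red and thymol blue with one drop of equivalent base, filming four or more repeats at 240 frames per second. The endpoint is when the standard deviation of normalised green intensity in a fixed region gets 95% of the way to its final value.

Those factors may differ in her vial. She should choose a setting whose advantage exceeds replicate scatter, then confirm that it stops the reaction promptly.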